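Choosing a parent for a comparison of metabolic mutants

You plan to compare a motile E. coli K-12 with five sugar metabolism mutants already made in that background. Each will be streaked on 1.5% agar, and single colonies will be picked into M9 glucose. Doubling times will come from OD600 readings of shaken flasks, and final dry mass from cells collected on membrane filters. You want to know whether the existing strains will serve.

Flagella can distort colony shape: at least one motile K-12 strain grows from single cells into asymmetric colonies on filters over hard agar. That is why a flagellin-free ΔfliC parent is the default for measuring shape on filters.

Here, all the measured growth takes place in shaken liquid. The plates only supply inocula, and the filters only harvest cells, so colony geometry enters neither result. Keep the existing strains, use the motile wild type as the control, and calculate doubling times from exponential growth as usual.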